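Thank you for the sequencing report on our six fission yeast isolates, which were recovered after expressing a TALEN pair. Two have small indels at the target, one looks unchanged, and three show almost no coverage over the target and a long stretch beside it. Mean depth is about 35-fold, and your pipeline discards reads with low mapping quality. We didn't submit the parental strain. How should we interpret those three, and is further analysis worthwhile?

Those three most likely carry large deletions extending from the TALEN cut. At 35-fold depth, a long gap won't arise by chance, and coverage of the same region in the other isolates would argue strongly against a general mapping problem. However, the filter can hide sequence that survives in repeats, so treat the deletions and their sizes as provisional. Further analysis is worthwhile, and most needs no new sequencing.

1. Compare normalized depth across all six, with and without the mapping quality filter. A gap confined to the three that persists without filtering supports deletion. If reads return with low mapping quality, the region is repetitive, and you'll need to rely on unique positions within it.

2. Inspect clipped reads and discordant pairs at the edges, and assemble them locally. Junctions with a few matching bases suggest microhomology-mediated joining, whereas edges in direct repeats, such as LTRs, suggest single-strand annealing and may yield no informative split reads.

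3. Check whether coverage resumes on the far side. Loss running to a chromosome end suggests telomere addition, translocation or circularization. If no essential gene lies between the target and the telomere, the tip can be lost and degradation can run many kilobases inward to a repeat, which recombines with another copy to supply a new end. Your filter could hide that junction, so check whether the inner boundary falls in a repeat shared with chromosome ends, such as a DUF999 family gene on chromosome I or II. Look for copy number gains elsewhere too.

4. Check the missing interval in PomBase. A viable haploid cannot lack an essential gene, so finding one would suggest a mapping artifact or a retained copy that needs explaining.

5. Confirm by PCR with one pair inside the gap, one spanning it and one at an unrelated locus, using parental DNA as the control. For a lost end, pair a unique primer inward of the boundary with one beyond the suspected donor repeat. Sanger sequence any junction product. If repeats prevent this, long-read sequencing is the best fallback.

The unchanged isolate is a reasonable stand-in for the parent, although it may have been cut and repaired accurately. I'd sequence the parent if you want to assess off-target mutations, or if all three share identical boundaries, which could reflect a pre-existing variant, sibling clones or recurrent repair between the same repeats. Until junctions are confirmed, report them as putative large deletions.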